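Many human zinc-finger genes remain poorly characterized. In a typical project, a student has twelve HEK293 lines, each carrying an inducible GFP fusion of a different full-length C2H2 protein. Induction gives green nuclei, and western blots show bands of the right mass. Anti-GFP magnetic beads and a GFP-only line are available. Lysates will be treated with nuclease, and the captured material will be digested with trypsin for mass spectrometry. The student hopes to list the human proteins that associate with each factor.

Most people would begin by pulling the fusions straight out of the HEK293 lysates, and that is the correct choice here. A similar capture often disappoints when its purpose is to select DNA motifs. Zinc-finger arrays from lysate can look sound yet enrich nothing, so such work should start from wheat germ extract. This student, though, is digesting away the DNA and identifying protein partners. Nothing has to be selected from a DNA library, and a plant extract would lack the human partners being sought.

Induce each line to a modest level and prepare at least three independent cultures. Lyse in mild detergent with protease inhibitors, avoiding chelators that strip zinc, and complete the nuclease treatment to reduce associations bridged by nucleic acid. Clear the lysates, capture on the beads, wash and digest. Handle the GFP-only line identically. Check that each bait was recovered, then rank proteins by reproducible enrichment over the control, with correction for multiple testing. Validate the leading candidates by reciprocal immunoprecipitation, preferably at endogenous expression levels.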